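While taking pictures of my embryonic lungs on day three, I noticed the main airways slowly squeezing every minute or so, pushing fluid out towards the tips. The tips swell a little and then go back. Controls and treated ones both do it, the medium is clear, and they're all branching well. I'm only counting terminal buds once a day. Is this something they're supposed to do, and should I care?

Yes, they're supposed to do that. You're seeing airway peristalsis, in which newly formed smooth muscle contracts spontaneously and pushes fluid towards the tips. It happens in the embryo too and is thought to help growth and branching. A squeeze every minute or so is normal, and with clear medium and good branching, you have nothing to fix.

It won't change the true number of buds, but swelling can briefly make a shallow cleft harder to see. A few habits will keep your counts consistent:

- Take the picture between contractions, once the tips have settled, or record a short clip and pick a relaxed frame.
- Image at about the same time each day and keep time outside the incubator brief, since cooling slows the contractions.
- Use one rule for when a splitting tip becomes two buds, ideally counting blind to treatment.

The movement would matter more if you later measured tip size or lumen width, where you'd need to compare relaxed frames. If your treatment targets smooth muscle or calcium signalling, it could also be worth filming each lung for five to ten minutes at 37°C and counting contractions, because the rate can differ even when both groups contract. Otherwise, carry on with your daily counts.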